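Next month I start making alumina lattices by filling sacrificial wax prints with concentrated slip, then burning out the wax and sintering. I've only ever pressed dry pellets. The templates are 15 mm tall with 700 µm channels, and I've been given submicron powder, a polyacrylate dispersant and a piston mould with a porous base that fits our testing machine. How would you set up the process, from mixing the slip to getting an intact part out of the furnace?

I'd fill the template with fluid slip first, then use the piston to dewater it through the base. These are reasonable starting settings:

- Mix 45 vol% alumina (about 76 wt%) with 0.3 to 0.5% active dispersant by powder weight, near pH 9. Ball mill overnight, add 1% PVA binder as a solution, sieve and degas.
- Put a wet 0.2 µm membrane over the base and fit the template snugly. Pour in enough slip to cover it generously, then briefly apply vacuum to release bubbles. If you need the piston to drive the slip in, make that stroke in a few seconds, stopping clear of the wax, since a slow push may drain and stiffen it before the channels fill. Section a spare to check.
- Once it is full, ramp to about 0.5 MPa (157 N on a 20 mm piston) and hold until travel stops, possibly an hour or more. Keep enough excess that the piston never touches wax, and unload slowly.
- Trim the surplus cake to expose the wax, then dry loosely covered for three days or so.
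- Melt out the wax on a bed of alumina powder. With extraction running, heat at 0.5 °C/min to 600 °C and hold two hours, then at 3 to 5 °C/min to 1550 °C for two hours. Cool similarly, and expect roughly 15 to 18% linear shrinkage.

Make spares and inspect after each stage. Cracks before heating call for slower drying or lower pressure, while cracks during melting suggest wax expansion, so dissolve the wax out instead. If the struts remain too fragile, switch to gelcasting.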